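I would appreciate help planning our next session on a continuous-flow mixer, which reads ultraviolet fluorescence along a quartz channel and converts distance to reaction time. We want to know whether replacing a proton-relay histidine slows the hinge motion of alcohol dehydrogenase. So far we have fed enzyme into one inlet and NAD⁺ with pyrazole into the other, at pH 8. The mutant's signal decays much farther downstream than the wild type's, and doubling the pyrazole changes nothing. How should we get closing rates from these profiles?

What stands out is that you have damaged a proton relay while using a ligand that must lose a proton. Pyrazole traps the closed enzyme by binding, deprotonating and forming an adduct with NAD⁺. The chemistry after binding is first-order, so extra pyrazole cannot hurry it. Your long decay could reflect that chemistry, whichever mixer records it.

1. Spend most of the session on other traps. Use trifluoroethanol, which deprotonates but forms no adduct, and caprate, which is already ionized. Closure that precedes trapping must have the same constants with all three.

2. Keep your inlet arrangement, excite tryptophan at 295 nm and collect at 320–340 nm. Begin near 2 µM sites if your optics allow, varying NAD⁺ over 0.05–1 mM and trifluoroethanol over 4–30 mM. Titrate the other traps too, and repeat everything with wild type.

3. Convert distance to time, extract rates, and fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]), where A is NAD⁺ and L is trap. Omit the K_ia term if it is undetermined, or use a hyperbola in A if L has no effect.

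4. Compare mutant and wild-type k_lim and k_lim/K_A, trap by trap. A large loss confined to pyrazole implicates its chemistry.

5. On an absorbance instrument, follow proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. If the slow, trap-specific rate matches proton release and increases with pH, suspect deprotonation of the ternary complex.

6. Fit the fastest trap's profiles globally by numerically integrating cofactor binding, closure, trap binding and proton loss. Give each enzyme species its own fluorescence factor. Take closing and reopening from this fit, and check the implied dissociation constants against steady-state values.

Reject models that need very different closure constants for different traps. Report your values as model-dependent, since they assume trapping follows closure and even the fastest trap may partly limit the rate.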